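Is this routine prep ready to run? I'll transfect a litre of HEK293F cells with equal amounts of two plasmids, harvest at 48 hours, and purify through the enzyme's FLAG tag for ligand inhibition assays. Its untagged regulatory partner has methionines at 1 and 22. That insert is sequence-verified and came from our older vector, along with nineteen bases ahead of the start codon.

One gene still has part of its former vector in front of it, and your purification doesn't select for that protein's beginning. In this arrangement a shorter product can take over unnoticed, probably because translation starts at the next methionine. Yours would lack 21 residues, so a clean, active preparation might ignore the ligand and persuade you that no regulation exists.

Hold off on the litre. A remnant can cost a subunit its terminus and its function while leaving assembly untouched, and removal is cheap even if yours proves harmless. Reclone with a Kozak element directly before the unchanged coding region, and make a control starting at methionine 22. Purify both at small scale, then compare them on a gel and in the ligand assay. Scale up once your subunit gives a single band about 2.3 kDa above the control.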